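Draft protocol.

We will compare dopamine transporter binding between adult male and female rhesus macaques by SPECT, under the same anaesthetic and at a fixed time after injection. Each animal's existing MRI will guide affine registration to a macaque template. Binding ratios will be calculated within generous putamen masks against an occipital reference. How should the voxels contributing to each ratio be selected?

Comments. These groups differ in size, and the selection rule could let size into the result. Whenever a score depends on how much of a system is sampled, unequal coverage can imitate biology. In calcium imaging, animals with fewer recorded neurons can falsely appear to propagate activity more weakly.

The customary rule, a fixed number of hottest voxels, carries this risk. Human striatal volume scales as intracranial volume^0.4, so affine registration oversizes the striata of small heads, and a fixed count inflates their ratios by keeping only the core. Female macaques, having smaller heads, might similarly appear to have more transporter. In humans, scaling the count by DET^0.6 removes much of the bias, but that exponent cannot be assumed for monkeys. I suggest the following.

1. Compute DET, the native-to-template affine determinant, and confirm that smaller heads give larger values.
2. Using the MRIs, and more if available, regress log striatal volume on log intracranial volume to estimate the slope α.
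3. Choose a base count suited to the macaque putamen, and multiply it by DET^(1−α) for each animal.
4. Plot ratio against DET within each sex, with and without scaling, and check that any positive trend weakens before comparing the sexes.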